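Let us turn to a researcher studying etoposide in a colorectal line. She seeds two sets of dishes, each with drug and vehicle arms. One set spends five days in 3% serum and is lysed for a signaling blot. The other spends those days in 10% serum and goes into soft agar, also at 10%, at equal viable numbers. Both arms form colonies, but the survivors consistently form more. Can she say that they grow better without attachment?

Whenever you interpret soft agar counts, ask what the plated cells were living in before harvest. Several days of reduced serum can leave a capable line making almost no colonies, and rich agar may not bring it back. We have only narrow evidence for that effect, but it is a reason to add full-serum parental cells when treatment takes place in low serum. Otherwise, a depressed control could make ordinary growth look like a new ability.

Now follow her dishes. The cells in 3% serum all went to the blot. Everything in the agar came from 10% serum, so her vehicle wells already tell us how the parental cells perform after full-serum culture. She needs no additional arm.

She can analyze this in the ordinary way. She divides each colony count by the viable cells plated, averages the replicate wells, and subtracts the vehicle value from the etoposide value. If that difference holds across independent cultures, then yes, she can report that the surviving population has greater anchorage-independent growth under her conditions.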